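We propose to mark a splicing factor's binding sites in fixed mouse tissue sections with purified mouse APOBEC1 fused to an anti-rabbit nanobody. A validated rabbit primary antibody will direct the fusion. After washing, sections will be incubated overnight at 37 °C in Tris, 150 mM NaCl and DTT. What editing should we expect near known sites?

Reviewers often worry about the secondary reagent binding the tissue's own antibodies, but an anti-rabbit nanobody on mouse tissue largely settles that. My concern is a bulk solute fixed at one level and assumed inert. Such solutes are so numerous that small side effects can dominate. Sorbitol, used just to make up osmolarity, itself slows the beating of isolated lymphatics. Here the NaCl could depress editing, possibly by weakening contact with RNA, so real sites would appear unoccupied.

I suspect you will see little. The purified rat fusion can drop from roughly 25% overnight editing to none visible by Sanger sequencing at 75 mM NaCl, or at 25 °C. Published experience is mixed, and mouse may differ, so first assay a test RNA at 20, 50, 75 and 150 mM, warm and cold. If the sensitivity holds, use it as a reversible switch. Bind and wash in saline on ice, rinse twice in cold low-salt buffer, and edit overnight at 37 °C in about 20 mM NaCl.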